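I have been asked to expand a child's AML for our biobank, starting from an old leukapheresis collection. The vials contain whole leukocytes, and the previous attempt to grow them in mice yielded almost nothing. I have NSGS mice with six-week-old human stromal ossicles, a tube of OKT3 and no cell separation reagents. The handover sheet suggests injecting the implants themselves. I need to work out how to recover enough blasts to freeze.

First, I must change the route to intravenous, because OKT3 is my only defense against the patient's T cells. Inside an implant they might survive it and cause graft-versus-host disease before this sluggish leukemia expands. Perhaps coated cells clear better from blood, though that is untested. I should lose little, since blasts reach ossicles without irradiation. I will incubate with 1 µg per million cells for 15–30 minutes and inject unwashed. Published experience is sparse and inconsistent across labs, so I will track CD3 alongside CD33 monthly.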